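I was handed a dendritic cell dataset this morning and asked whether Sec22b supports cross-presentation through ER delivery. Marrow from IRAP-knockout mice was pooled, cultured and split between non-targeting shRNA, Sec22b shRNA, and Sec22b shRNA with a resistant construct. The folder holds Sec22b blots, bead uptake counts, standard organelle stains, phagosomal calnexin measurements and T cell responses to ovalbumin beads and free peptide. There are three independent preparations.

The natural first move is to compare phagosomal calnexin and presentation across the three groups. Is there a reason to hold off?

In wild-type cells there would be. Sec22b shRNA can nearly wipe out IRAP/syntaxin 6 storage endosomes behind normal ER and lysosome stains, and losing IRAP itself speeds phagosome maturation and lowers cross-presentation. There I would plot both markers against each cell's residual Sec22b before crediting ER delivery.

But every group here comes from the same IRAP-knockout marrow. The hairpin has no IRAP to remove, so IRAP loss cannot explain a difference between them. I'll go ahead with the ordinary comparison.

I'll confirm knockdown and re-expression on the blots, then check that uptake, organelle stains and free-peptide responses are comparable. Next I'll express calnexin and bead responses relative to the non-targeting group within each preparation, treating preparations as my replicates. If both fall with knockdown and recover with the resistant construct, I'll report that the data support a role for Sec22b-dependent ER delivery in these cells.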